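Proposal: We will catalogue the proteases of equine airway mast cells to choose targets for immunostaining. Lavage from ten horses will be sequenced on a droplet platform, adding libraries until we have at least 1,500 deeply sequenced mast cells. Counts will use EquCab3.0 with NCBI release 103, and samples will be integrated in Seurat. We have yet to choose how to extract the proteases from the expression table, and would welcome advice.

Review: Poor mast cell recovery is the obvious objection, but collecting to a fixed cell number answers it for a catalogue.

My concern is the step from a table of names to a claim about proteins. In an imperfect annotation, a gene may carry the valid symbol of something unrelated. Any selection by name then discards it, and a search of unnamed loci misses it too.

In your reference, tryptase appears to be entered as RET. A list of protease symbols would therefore omit one of your best staining targets, and you might conclude that these cells make little of it. Product descriptions help only if they are correct.

I suggest starting from the cells. Define the cluster by MS4A2, FCER1A, LTC4S, HPGDS and GATA2, then rank all its markers by fold change. Extract the reference proteins for any biologically odd entries, beginning with RET. A length near 275 residues suits tryptase, whereas the real kinase has about 1,100. Align the candidate with human tryptases, requiring high homology and the catalytic histidine, aspartate and serine. If it passes, catalogue it as "tryptase (annotated as RET)", without assigning it specifically to TPSAB1 or TPSB2.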